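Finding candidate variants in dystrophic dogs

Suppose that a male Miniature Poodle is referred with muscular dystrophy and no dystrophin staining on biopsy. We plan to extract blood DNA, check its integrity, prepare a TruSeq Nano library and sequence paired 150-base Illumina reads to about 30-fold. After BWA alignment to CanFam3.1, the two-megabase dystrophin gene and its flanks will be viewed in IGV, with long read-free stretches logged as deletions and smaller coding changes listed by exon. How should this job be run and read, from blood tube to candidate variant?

Short-read sequencing samples randomly sheared DNA, so depth follows copy number. A male has one X chromosome, which means that a 30-fold genome gives roughly 15-fold coverage of dystrophin. Any deleted segment drops to essentially zero, and small variants appear in nearly all the reads that cover them.

Could an empty stretch simply have failed to sequence or align? At this depth, chance will not leave kilobases uncovered. Very GC-rich sequence and repeats can cause dropouts, but these are usually short or contain reads of low mapping quality, and reference gaps are visible as runs of N. None of these would erase a long tract of unique sequence while leaving its flanks normally covered. Such a tract can be read as a deletion, particularly in a dog that makes no detectable dystrophin.

Collect blood into EDTA, extract the DNA, quantify it by fluorometry and confirm that it is of high molecular weight. Shear it to about 350 or 550 bases, prepare the library and collect roughly 75 to 90 gigabases. Align with BWA-MEM, mark duplicates, then sort and index the file.

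In IGV, establish the normal depth on the X chromosome and work through all 79 exons and the introns between them. If the whole gene is empty, move outward until coverage returns. For each deletion, record the coordinates, the exons lost and the effect on the reading frame. Clipped reads and unusually distant mates at the edges often locate the breakpoints. List smaller changes by exon, giving priority to nonsense, frameshift and splice-site variants over missense changes or known polymorphisms.

A deletion that removes much of the gene or disrupts its frame, or a small truncating change, is a strong candidate. PCR and Sanger sequencing across it provide the usual confirmation and a carrier test for relatives.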